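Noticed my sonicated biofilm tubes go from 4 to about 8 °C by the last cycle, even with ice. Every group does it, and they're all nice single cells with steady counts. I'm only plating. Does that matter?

No, that's fine for plating. Sonication heating becomes a concern when samples approach or exceed the organism's upper growth temperature, around 40 °C for many common bacteria. At 8 °C yours are still essentially at fridge temperature, too cold for heat injury or meaningful growth during processing.

The rise is the same in every group, and single cells with steady counts are what you want from the method. Keep the same cycles and ice, and note in your methods that samples stayed at about 4 to 8 °C.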